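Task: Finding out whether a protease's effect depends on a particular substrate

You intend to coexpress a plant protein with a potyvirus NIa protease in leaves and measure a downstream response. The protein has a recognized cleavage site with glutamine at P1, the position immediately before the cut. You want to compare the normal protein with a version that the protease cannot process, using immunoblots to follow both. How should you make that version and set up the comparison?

Changing the glutamine to alanine is a reasonable start, but it can leave the protein cleavable. Arabidopsis EML2 with this change is still cut in Nicotiana benthamiana leaves, whereas the same change protects KAN1 and DUF707 from plum pox protease in vitro. An untested mutant could lead you to conclude wrongly that the response does not need cleavage.

1. Make the wild type and the P1 alanine mutant with the same isoform and vector.
2. Put a different tag on each end, since one fragment may be almost undetectable.
3. Express each protein with active protease and, separately, with catalytically inactive protease. Use the host, expression levels and sampling time planned for the response assay.
4. Blot all four samples for both tags. Judge by fragments, because plenty of full-length protein can survive in a sample that is being cut.
5. Make sure that wild type is well cleaved. If it is not, improve the assay before judging the mutant.
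6. If the mutant gives no fragments, keep it.
7. If it gives fragments of about wild-type size only with active protease, the substitution has failed. The cut may have moved one residue upstream or stayed at the original bond, and a gel cannot tell which. Let this test decide the design, whether or not the site has a P5 valine that might support a shifted cut.
8. After a failure, first try alanine at both P2 and P1. For EML2, copy the long isoform with both changes in pBINplus, a construct that shows no detectable cleavage by turnip mosaic protease. Its resistance may not extend to other substrates or proteases.
9. Repeat steps 3 to 5 with the double mutant. Include the single mutant in the same backbone to see whether the P2 change makes the difference.
10. Measure the response using a mutant that gives no fragments beside a well-cut wild type.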